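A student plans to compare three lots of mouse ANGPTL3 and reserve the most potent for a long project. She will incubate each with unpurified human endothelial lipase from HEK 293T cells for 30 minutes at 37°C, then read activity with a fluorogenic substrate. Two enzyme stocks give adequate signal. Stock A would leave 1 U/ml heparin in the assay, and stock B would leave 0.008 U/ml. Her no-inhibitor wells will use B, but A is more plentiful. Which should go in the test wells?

At 1 U/ml, heparin prevents ANGPTL3 from inhibiting this enzyme and can also hasten the enzyme's decay at 37°C.

**Question 1. What would stock A suggest about the lots?**

All three could look moderately and equally potent. The enzyme's half-life can be about 40% shorter at that dose, through an unknown mechanism, so the test wells could fall below the stock B reference even with a dead lot.

**Question 2. Would using A in the reference wells too rescue the ranking?**

No. Sharing the heparin concentration and incubation time removes the false inhibition, but real inhibition remains blocked. Good and bad lots would all appear inactive.

**Question 3. How should she choose her lot?**

She should use B throughout, since its carryover leaves inhibition intact. She should keep it cool until starting, test the lots at equal concentrations, and time every well alike. For each lot she should compute 1 − (activity with that lot / activity without ANGPTL3), and reserve the one that inhibits most.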